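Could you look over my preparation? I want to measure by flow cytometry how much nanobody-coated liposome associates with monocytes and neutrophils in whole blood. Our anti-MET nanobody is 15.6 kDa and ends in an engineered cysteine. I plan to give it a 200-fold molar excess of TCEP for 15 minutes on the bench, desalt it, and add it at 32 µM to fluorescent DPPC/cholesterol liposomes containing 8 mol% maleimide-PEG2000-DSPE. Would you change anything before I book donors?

Yes, shorten the reduction. Your conditions give a conjugate near 25 kDa, when one PEG-lipid should put it near 18.5 kDa, probably because the internal disulfide opens and accepts extra lipids. The evidence is only unquantified gels of one nanobody, so check yours.

Reduce for 5 minutes at room temperature or 15 minutes on ice, then desalt. Make the liposomes with 4 mol% maleimide-PEG-DSPE plus 4 mol% methoxy-PEG-DSPE. Couple mildly and harshly reduced protein to one batch, and run SDS-PAGE beside free nanobody. If harsher reduction increases the heavy share, use the mildest condition that couples well.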